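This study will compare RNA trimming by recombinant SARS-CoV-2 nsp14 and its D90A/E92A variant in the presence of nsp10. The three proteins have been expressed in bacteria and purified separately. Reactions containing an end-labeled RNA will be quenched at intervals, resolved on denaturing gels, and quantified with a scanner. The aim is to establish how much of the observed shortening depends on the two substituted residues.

The variant will be analyzed as an unknown, because assuming it is dead would classify every product band as contamination. Findings differ between laboratories for untested reasons. Gels and FRET can show nothing even with abundant enzyme, whereas limited evidence from 2-aminopurine fluorescence supports slow, nsp10-dependent activity. Our preparation therefore needs its own test.

The primary comparison will include nsp10 alone, each nsp14 alone, and each mixture at matched concentrations. RNA incubated without enzyme will define zero. Cleavage confined to the mixture will support intrinsic catalysis, without excluding wild-type carryover. Comparable cleavage by a single component will suggest contaminating RNase.

Sampling will start early and continue well after wild type exhausts its substrate. We will divide product intensity by total lane intensity, subtract the blank fraction, and compare linear slopes per unit enzyme, since a late lane alone can understate the defect.

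The same stocks will also be tested with a 2-aminopurine substrate. For each assay, we will report activity as detected or not detected, alongside the conditions and detection limit.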